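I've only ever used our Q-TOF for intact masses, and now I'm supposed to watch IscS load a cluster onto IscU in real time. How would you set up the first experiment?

I'd spend the first session getting native spectra of each protein, then try the reaction. Unlike a denaturing intact mass run, this needs direct infusion with no acid or organic solvent, so flush the lines well. Exchange both proteins twice into degassed 200 mM ammonium formate, pH 8.0, and spray each at 5 to 10 µM. Your spray buffer is also the reaction medium, and the usual ammonium acetate inhibits bacterial IscS and slows assembly, even when the spectra look clean.

Use positive mode over roughly m/z 1,000 to 8,000, with the source at 50 to 80 °C and low cone and collision voltages. Start near 1.2 kV for nanospray or 3 kV for ordinary electrospray. Myoglobin keeping its heme is a handy test of gentleness. Tune for IscU, around 14 kDa, since the 90 kDa IscS dimer needs different settings. If IscU carries zinc (about +63 Da), treat it with EDTA and desalt again.

For the reaction, try 200 µL containing 10 µM IscU, 20 µM fresh ferrous ammonium sulfate, 50 µM cysteine and 2 mM DTT. Mix in a glovebox with degassed solutions and start with 0.2 µM IscS, noting the time. Formate also slows assembly somewhat, so first follow this mixture in a sealed cuvette at 456 nm, beside one in 50 mM Tris, 150 mM NaCl, pH 8.0, and compare initial slopes. Then infuse a fresh reaction from a gastight syringe through PEEK or silica tubing at 3 to 5 µL/min for about 30 minutes. Flush the line with anaerobic buffer first, because oxygen is the likeliest thing to spoil the run.

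Average 30 to 60 second blocks and plot holo as a fraction of total IscU across all charge states. Expect about +174 Da for [2Fe-2S], +32 for persulfide and +54 for iron. Run controls without cysteine and without iron, and treat your rates as comparisons within formate. Cluster in the cuvette but not the mass spectrum points to the transfer or source.

If loading is too fast to catch, use less IscS. If it is slow, extra IscS is a poor fix, since it builds up +32 adducts that obscure assembly. If the spray keeps clogging or adducts swamp the peaks, desalt timed aliquots in the box and use a fresh nanospray tip for each, accepting coarser time resolution.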